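A microbiologist would naturally assume that the colony with the widest halo on an oil-misted plate has the strongest surfactant. But halos also reflect how far molecules travel. A strain with a modest halo can yield the most active extract, probably because its poorly soluble surfactant stays close to home.

Now think of mice learning to blink before an air puff. A lenient detector also counts random eyelid twitches. These make up more of a poor learner's record, dragging its average timing toward the middle of the search window, so weak learning resembles bad timing.

Both scores answer to a second quantity, on which the subjects happen to differ.

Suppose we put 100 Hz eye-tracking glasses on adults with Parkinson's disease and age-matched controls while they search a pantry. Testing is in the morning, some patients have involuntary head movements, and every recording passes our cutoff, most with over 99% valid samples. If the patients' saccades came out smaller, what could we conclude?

Our second quantity, like surfactant mobility or the share of twitches, is missing data. Head movement may interrupt tracking, and a saccade lasts only a handful of samples. Gaps could trim saccades or remove the longest, exaggerating any real reduction in patients. With these glasses that's a suspicion, so we test it.

Passing the cutoff won't do, since slight but unequal loss can undermine a saccade comparison. Plot amplitude against each person's percent invalid samples, and see that the groups overlap. Then report fits with and without that percentage as a continuous covariate. Yes, the disease may cause the loss, but a jostled camera still gives measurement error. Conclude that the difference is robust to loss only if it remains after adjustment.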